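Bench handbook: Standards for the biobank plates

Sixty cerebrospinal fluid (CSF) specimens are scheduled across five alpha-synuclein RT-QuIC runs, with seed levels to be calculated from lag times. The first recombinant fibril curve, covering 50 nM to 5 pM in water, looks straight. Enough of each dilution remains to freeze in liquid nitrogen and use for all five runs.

1. Make new dilutions for every run from single-use concentrated stock. Even one freeze-thaw in water can shorten lags, and five can shorten them further, making specimens read low.
2. Use seed-negative CSF as the diluent. It resembles the specimens, and seeds in it show no evident thawing shift.
3. Test one dose in several donors' negative CSF beside water. CSF may promote or delay seeding, so quantities across donors remain approximate.
4. Compare fresh and refrozen series on one plate, since the evidence is limited. Watch the lowest concentrations, which tend to move furthest.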